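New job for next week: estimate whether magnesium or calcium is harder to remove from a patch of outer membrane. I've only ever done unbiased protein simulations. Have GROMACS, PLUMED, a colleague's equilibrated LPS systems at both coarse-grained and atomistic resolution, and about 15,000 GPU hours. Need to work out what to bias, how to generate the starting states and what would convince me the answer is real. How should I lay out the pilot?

Use the atomistic system, since standard coarse-grained models barely distinguish these ions. I'd alchemically convert calcium to magnesium both at a membrane site and in bulk water, which preserves charge and avoids choosing an exit path. If the site value minus the bulk value is negative, magnesium is thermodynamically harder to remove.

- Choose compatible ion parameters tested against phosphate binding, and check that pair-specific corrections apply at both endpoints.
- Run three 200 ns simulations with each ion, then select three representative sites. Include direct and water-bridged contacts, because magnesium exchanges water on microsecond timescales.
- Start with 12 lambda windows of 10 ns, three repeats per site, from both calcium and magnesium equilibrated structures. That totals about 2 µs, analysed with MBAR.
- Benchmark first, and cap the pilot at 2,000 GPU hours.

I'd believe a difference that clearly exceeds the replicate scatter, agrees within about 3 kJ/mol between starting states, and keeps its sign with a second ion model. Run dimethyl phosphate first as a cheap check.

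If the starting states disagree, bias the ion's phosphate coordination number in PLUMED to weight the binding modes. If you need removal barriers, use umbrella sampling on both coordination and distance from the site, since height alone misses the slow ligand exchange.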